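Subtractive hybridization is meant to enrich sequences that are more plentiful in one sample than another. It uses two annealing steps. Prolonging the first improves enrichment but uses up the single strands needed for the second, so there may be no library at all. In general, maximising one stage can cost you the final product.

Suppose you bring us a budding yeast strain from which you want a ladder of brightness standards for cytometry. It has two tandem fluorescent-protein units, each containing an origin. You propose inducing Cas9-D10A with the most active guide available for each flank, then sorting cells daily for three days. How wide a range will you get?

We would query any design that optimises the opening event and takes completion for granted. Past a certain point, a more vigorous start can leave less finished material. Your nicking corresponds to the first annealing, and the repair that adds repeats to the second. With both flanks strongly nicked, gain may be well below the summed single-guide rates, or absent, leaving your ladder without its upper rungs. The resemblance is only one of pattern. Interference between simultaneous breaks is a guess, and although a crowding agent rescues the hybridization, no equivalent additive is known here.

Before booking the sorter, please pair one strong guide with a moderate one, starting at a third to half of its solo rate. Rank guides by measured expansion in your final strain, as software scores are unreliable for this. The evidence fixes no ideal ratio, so include a weak partner too. Run three cultures per pairing for three days, and bring us the one with the greatest gain by qPCR.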